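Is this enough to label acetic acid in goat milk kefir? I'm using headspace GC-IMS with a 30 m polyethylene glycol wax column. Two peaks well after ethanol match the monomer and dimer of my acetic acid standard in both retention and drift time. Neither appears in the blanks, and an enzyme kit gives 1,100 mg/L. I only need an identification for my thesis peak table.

Yes, label them as acetic acid monomer and dimer. Such a match can mislead on 5%-phenyl columns, where the acid elutes early and ethyl acetate and diacetyl can imitate its peaks. Even there, experience varies between labs, and users should check with their own three standards.

Your wax column is polar and retains the acid far longer than either aroma compound, so that coelution doesn't arise. Matching both coordinates with clean blanks is the normal basis for identification. List the column, retention times and relative drift times in your table.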